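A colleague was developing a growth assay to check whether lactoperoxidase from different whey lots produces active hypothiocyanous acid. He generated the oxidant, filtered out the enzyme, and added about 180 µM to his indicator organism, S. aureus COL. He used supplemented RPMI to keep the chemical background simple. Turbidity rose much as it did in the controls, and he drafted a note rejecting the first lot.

The rejection is premature, because good HOSCN would look inactive in this assay too. COL scarcely slows in supplemented RPMI even at 250 µM. Counterintuitively, rich LB is the more sensitive medium, with 135–250 µM causing a temporary lag of around one to two hours.

He should test one fresh preparation in both media, matching cell density and added volume, and watch growth for four hours. A lag in LB alone clears the preparation, whereas none in either warrants examining it. This ranking is established only for COL, so another indicator strain would need retesting.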